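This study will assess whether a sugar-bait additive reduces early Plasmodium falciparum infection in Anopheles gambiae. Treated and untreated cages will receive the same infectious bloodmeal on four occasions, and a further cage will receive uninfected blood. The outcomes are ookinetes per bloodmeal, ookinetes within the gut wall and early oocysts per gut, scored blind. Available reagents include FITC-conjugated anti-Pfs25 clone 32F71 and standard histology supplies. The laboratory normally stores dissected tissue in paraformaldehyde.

Samples for 32F71 staining will bypass paraformaldehyde, which appears to prevent ookinete recognition. Both arms could otherwise score zero, with the uninfected cage revealing no fault. Bloodmeal counts will come from air-dried smears fixed in ice-cold acetone for two minutes, wall counts from Giemsa-stained serial sections, and oocyst counts from unfixed whole guts at 56–62 hours. As supporting evidence is sparse, a divided positive sample will first test the fixative's effect. Early zeros in cages with plentiful day 10 oocysts will be classed as detection failures.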